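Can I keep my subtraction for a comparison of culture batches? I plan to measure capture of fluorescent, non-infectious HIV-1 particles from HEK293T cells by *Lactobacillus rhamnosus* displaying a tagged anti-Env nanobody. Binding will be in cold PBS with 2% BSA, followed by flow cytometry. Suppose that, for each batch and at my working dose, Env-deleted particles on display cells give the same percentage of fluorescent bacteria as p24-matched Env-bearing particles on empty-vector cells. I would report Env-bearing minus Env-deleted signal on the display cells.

The detail that settles this is the agreement between your two negative tubes. Env-bearing particles on empty-vector cells show how much labeling occurs without the nanobody. Under your supposition the Env-deleted tube gives that same number, so either subtraction gives the same capture.

It is worth looking at, because with *L. rhamnosus* and HEK293T-made particles, Env-deleted stocks can label about three times as many empty-vector cells as Env-bearing stocks do. They then stick about equally to display cells, and subtracting them hides roughly half the capture. In that case you would add 50 mM methyl-α-D-mannopyranoside during binding to reduce the sticking, and take Env-bearing particles on empty-vector cells as background. Your controls leave no such excess to correct.

You can run the comparison as follows.

1. Keep the particle stocks matched by p24, and use the working dose at which the controls agree.
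2. Add the particles to equal numbers of bacteria, for example 3 × 10⁷ per tube, in your PBS with 2% BSA. Keep both particle types on both strains, so that each batch carries its own controls.
3. Incubate for 4–5 hours at 4 °C, then wash and fix the cells.
4. Record the percentage of fluorescent bacteria, using the same gate throughout.
5. Stain the tag in a separate aliquot. Fewer than half the cells may carry the nanobody, and this helps you tell whether a weak batch simply displays less.
6. For each batch, subtract the Env-deleted percentage on display cells from the Env-bearing percentage on those cells.

The Env-deleted tube also tells you whether binding requires Env, so it serves two purposes here. Keep your buffer as it is and report the subtraction you planned.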